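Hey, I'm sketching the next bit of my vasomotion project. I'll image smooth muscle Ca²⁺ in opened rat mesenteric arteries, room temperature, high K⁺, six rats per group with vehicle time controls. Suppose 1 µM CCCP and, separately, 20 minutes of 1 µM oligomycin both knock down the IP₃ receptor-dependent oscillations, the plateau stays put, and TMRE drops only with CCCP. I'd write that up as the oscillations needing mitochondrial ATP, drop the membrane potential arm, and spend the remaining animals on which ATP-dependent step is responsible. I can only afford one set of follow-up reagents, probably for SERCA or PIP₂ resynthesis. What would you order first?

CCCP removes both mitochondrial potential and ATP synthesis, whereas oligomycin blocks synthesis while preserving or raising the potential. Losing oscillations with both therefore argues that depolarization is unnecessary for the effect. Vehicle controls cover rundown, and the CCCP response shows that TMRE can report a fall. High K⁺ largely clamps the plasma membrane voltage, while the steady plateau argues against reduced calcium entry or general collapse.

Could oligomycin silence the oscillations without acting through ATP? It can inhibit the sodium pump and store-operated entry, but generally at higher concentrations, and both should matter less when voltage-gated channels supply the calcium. But what else follows from blocking the synthase itself? Protons lose their main return route, electron flow slows, and the respiratory chain stays reduced, which favours reactive oxygen species (ROS). IP₃ receptor signalling is redox sensitive. Oligomycin could therefore suppress oscillations through ROS, while CCCP does so through depolarization, perhaps by preventing local calcium uptake. The plateau and TMRE would look exactly as described.

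This preparation makes that worth testing. Arterial muscle is strongly glycolytic and demand is low at room temperature, so ATP may hold up for twenty minutes. A shortage would be more credible in warm, pressurized vessels or less glycolytic tissue.

The first order should be the mitochondrial antioxidant MitoTEMPO, with a total ROS indicator. Run vehicle, oligomycin and CCCP at the planned doses, each with and without MitoTEMPO, for which 10 µM is the customary starting point. Compare inhibition by animal, and confirm that the antioxidant prevents any ROS rise. Relief of oligomycin's effect alone would indicate separate mechanisms, while relief of both would suggest shared oxidation. If inhibition persists, ATP still needs measuring before it is blamed.

Findings on this differ between laboratories, so it has to be checked in these arteries. Until then, keep the potential arm and hold both the ATP claim and the SERCA or PIP₂ purchase.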